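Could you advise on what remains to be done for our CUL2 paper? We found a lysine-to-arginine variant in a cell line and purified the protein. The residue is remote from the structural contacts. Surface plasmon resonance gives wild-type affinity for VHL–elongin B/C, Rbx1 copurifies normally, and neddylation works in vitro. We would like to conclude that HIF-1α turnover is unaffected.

Your sensorgrams omit the substrate. A subtle cullin change may loosen the adaptor's grip on its target and stop degradation despite normal assembly. Evidence for this is sparse, so check directly. Immobilize hydroxylated HIF-1α and compare binding of VHL–elongin B/C alone, with wild-type CUL2 and with your variant, at matched concentrations. Compare affinities, since the complexes differ in mass. Then silence CUL2 and VHL individually in your line and several wild-type lines under normal oxygen. Claim normal function only if binding holds and HIF-1α rises comparably after confirmed silencing.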